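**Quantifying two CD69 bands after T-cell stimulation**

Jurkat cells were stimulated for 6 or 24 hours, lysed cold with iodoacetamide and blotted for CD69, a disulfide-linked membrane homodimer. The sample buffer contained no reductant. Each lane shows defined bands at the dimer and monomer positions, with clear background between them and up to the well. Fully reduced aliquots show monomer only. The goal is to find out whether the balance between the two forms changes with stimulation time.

**Assessment:** Reductant-free preparation becomes misleading when protein smears through the lane and the monomer band is depleted. This can happen with the p75 receptor C-terminal fragment, probably through aggregation, and 1% β-mercaptoethanol is used there to clear the lane while keeping its transmembrane dimer. These CD69 lanes are already clear up to the wells, so there is no smear to correct. Adding reductant could break CD69's more accessible extracellular linkage and create extra monomer.

**Action:** Keep the present buffer and quantify normally.

1. Choose an exposure in which neither form is saturated.
2. Subtract local background from each band, including the same glycoforms in every lane.
3. Divide dimer intensity by monomer intensity within each lane.
4. Compare the two stimulation times across independent cultures with matched loading and heating.
5. Keep reduced controls a few wells away so that their reductant cannot reach the test samples.

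**Interpretation:** The ratio is a relative measure, since the two forms may transfer and bind antibody differently. State that the samples contained no reducing agent.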